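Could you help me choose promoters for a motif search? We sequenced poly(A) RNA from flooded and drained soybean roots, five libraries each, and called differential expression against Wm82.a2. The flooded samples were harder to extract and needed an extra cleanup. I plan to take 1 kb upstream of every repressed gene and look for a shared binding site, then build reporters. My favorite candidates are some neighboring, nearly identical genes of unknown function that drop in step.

Nearly identical neighbors dropping together in differently extracted samples suggest ribosomal DNA. Wm82.a2 annotates dozens of rDNA segments as genes, and a difference in residual rRNA can carry them through standard filters as one block. Their repeated upstream sequences could then produce a convincing but irrelevant motif. I would proceed in this order.

1. Before extracting promoters, compare all transcripts with nuclear and organellar rRNAs. Flag about 90% identity over 100 bases, and review marginal hits. Retain ribosomal protein genes.

2. Tally induced and repressed genes with and without the flagged models. They could occupy a quarter or more of one list, although evidence on the size is thin.

3. Compute each library's f as rRNA reads over total reads, counting each once. Check whether the block follows the flooded-to-drained ratio of f/(1−f). Because cleanup coincides with flooding, agreement cannot tell you which caused it.

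4. Remove flagged models, renormalize and retest, keeping one entry per locus.

5. Inspect surviving hits that track f within a treatment, then draw both target and background promoters from the cleaned set.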